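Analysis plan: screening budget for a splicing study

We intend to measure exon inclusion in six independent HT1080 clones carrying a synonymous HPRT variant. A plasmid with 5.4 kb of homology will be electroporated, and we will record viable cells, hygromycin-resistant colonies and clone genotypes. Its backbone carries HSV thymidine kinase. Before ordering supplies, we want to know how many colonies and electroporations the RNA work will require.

Colony yield and the share of colonies that are targeted both depend on where the donor is cut, in the tube or in the cell. In this system, prior digestion gives about one third of the colonies per viable cell obtained with intact donor and an I-SceI plasmid, and targeted clones become rarer or absent. Conventional linearization could therefore leave us with no RNA to analyze.

First, we will position the I-SceI site about 0.55 kb from the variant, within the working range of 0.5 to 1.2 kb. At this distance, a fifth to a third of targeted clones should keep it. Retention is nearer two thirds at 1.2 kb, but targeting is less frequent, and the best spacing remains unsettled.

Second, each 0.8 mL electroporation will contain 10 micrograms of circular donor and 13 micrograms of plasmid encoding nuclear-localized I-SceI.

Third, we will calculate the requirement as follows:

Colonies needed = edited clones wanted ÷ (targeted fraction × retention).

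Taking one in a thousand as targeted and a quarter as retaining the variant, six clones require about 24,000 colonies on average. Dividing by the colony yield of our first cuvette will give the number of electroporations. Cuvettes will be plated separately to keep clones independent.

Fourth, a clone will count as targeted if PCR detects both junctions and shows loss of the single unmodified locus. It will count as edited only after sequencing.

Fifth, we will counterselect with ganciclovir, because the inserted plasmid and duplicated homology could themselves disturb splicing. Most survivors will fail either to lose the backbone or to keep the variant, so we will retest multiple subclones from each parent before extracting RNA.

To allow for chance and the roughness of these rates, we will order supplies for twice the average, or 48,000 colonies, and stop screening once six independent lines are verified.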